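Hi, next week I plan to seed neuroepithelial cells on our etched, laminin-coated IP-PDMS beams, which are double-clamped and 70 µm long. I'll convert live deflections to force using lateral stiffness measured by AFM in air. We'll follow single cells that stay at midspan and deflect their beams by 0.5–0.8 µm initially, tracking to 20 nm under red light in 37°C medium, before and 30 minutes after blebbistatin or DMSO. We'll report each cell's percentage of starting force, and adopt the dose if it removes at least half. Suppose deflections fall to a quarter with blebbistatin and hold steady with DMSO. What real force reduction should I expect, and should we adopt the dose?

For a linear beam, a quarter of the deflection means a quarter of the force, so my starting estimate is a 75% reduction. Stiffness measured in air may well be wrong for a coated polymer in warm medium. However, I am dividing two readings from the same beam in the same medium, so that error cancels in the percentage. The cells stay at midspan, so the loading position is unchanged too.

The cancellation would fail if treatment changed the beam. PDMS can absorb small hydrophobic molecules, but stiffness would have to double within 30 minutes to bring the real reduction down to half, which is implausible for micromolar blebbistatin. Steady DMSO deflections argue against solvent effects, drift and spontaneous relaxation, while red light avoids the photoinactivation and toxicity that blebbistatin shows under blue.

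A double-clamped beam also stiffens as it stretches. For a rectangular section, the force exceeds the linear value by a fraction of roughly 0.7 times the square of deflection over width. Taking illustrative widths, a fall from 0.8 to 0.2 µm means about a 77% reduction for a 2 µm beam and 82% for a 1 µm beam. Slow viscoelastic recovery would likewise leave the beam more deflected than the remaining force warrants. Both effects make my estimate conservative.

The final deflections would be 125–200 nm, so 20 nm tracking contributes only about three or four percentage points per cell. Even an error in the unloaded position would have to reach 250–400 nm, in the unfavorable direction, to erase my margin, and that is more than ten times the tracking error.

I should expect a real force reduction of about 75%, somewhat more if the beams are narrow. There is very little risk that it is under half, so on that result I would adopt the dose.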